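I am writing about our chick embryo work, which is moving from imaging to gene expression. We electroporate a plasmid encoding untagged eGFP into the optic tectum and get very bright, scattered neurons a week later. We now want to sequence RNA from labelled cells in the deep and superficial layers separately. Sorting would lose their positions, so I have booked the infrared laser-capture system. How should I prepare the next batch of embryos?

The decisive choice comes before you freeze anything: infiltrate the tissue with sucrose and keep aldehydes out. Untagged eGFP tends to show poorly after simple snap-freezing, and fixing it in place leaves you with less RNA of poorer quality. With sucrose, bright cells in mouse brain remain recognizable after solvents, and RNA integrity numbers can exceed 8. Embryonic chick needs its own trial run.

Gently perfuse a few embryos with PBS and then 20% sucrose in PBS, reducing the mouse volumes of 20 ml each to suit their size. Hold the brains at 4 °C in 30% sucrose in PBS until morning. Freeze them in isopentane cooled to −40 °C and store at −80 °C.

Prepare 8-µm sections on glass. Without letting stored slides thaw, dehydrate for one minute per bath in 70%, 95% and twice in absolute ethanol. Follow with two five-minute changes of xylene and an hour or more of vacuum.

Now check that you can identify neurons, capture some within three hours, and test RNA from what remains. If both checks pass, collect roughly 400 cells per layer for each replicate.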